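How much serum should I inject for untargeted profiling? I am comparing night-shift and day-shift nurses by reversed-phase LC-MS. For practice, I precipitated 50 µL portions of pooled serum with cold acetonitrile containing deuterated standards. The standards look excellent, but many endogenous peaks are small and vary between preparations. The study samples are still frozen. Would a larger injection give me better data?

Best answer: Try changing the preparation first. Stir 5.6 µL of 10% formic acid into your 50 µL of serum, giving 1%, and only then precipitate with about 220 µL of cold acetonitrile. This tends to lift both polarities and reduce scatter, especially in positive mode. It may release protein-bound metabolites, whose loss your solvent-borne standards can miss and a bigger injection cannot undo. Do not skimp on the acid or add it to finished extracts, as neither delivers the gain. Results may vary between labs, so confirm with five pool replicates per preparation.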